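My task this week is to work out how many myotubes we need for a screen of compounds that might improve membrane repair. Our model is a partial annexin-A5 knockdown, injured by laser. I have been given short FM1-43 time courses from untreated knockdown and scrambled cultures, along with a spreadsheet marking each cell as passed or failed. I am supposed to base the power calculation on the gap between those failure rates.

First I must get a baseline in which every wounded cell is mapped on a gridded dish and looked up again an hour later. With incomplete knockdown, something like half of the brief traces may support neither a pass nor a fail. If the spreadsheet passes cells that later die, it shrinks the defect, and my sample size inherits the error.

I will photograph and number the cells before firing, including some neighbors I leave alone, and aim for about 100 wounded cells per condition over five independent experiments. Dividing missing wounded cells by total wounded cells gives the loss fraction. Those fractions, their variation between experiments, and the smallest improvement worth detecting will feed my calculation.

Myoblasts short of annexin-A5 may not fuse. If ours struggle, I will transduce about eight hours after the switch to differentiation medium.

Experience in other labs is mixed, so my pilot must also show that spared neighbors stay attached and remaining targets are viable. If knockdown alone loosens cells, I cannot build the screen on detachment.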